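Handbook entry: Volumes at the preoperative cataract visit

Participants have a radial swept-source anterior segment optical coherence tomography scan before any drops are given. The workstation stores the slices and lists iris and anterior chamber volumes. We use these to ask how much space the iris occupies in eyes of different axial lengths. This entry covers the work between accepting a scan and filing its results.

1. Redraw the iris root out to the ciliary body junction on all slices. Pigment dims this region, so the software nearly always stops early, and peripheral losses cost the most volume.
2. Complete the pupil margin and posterior pigment epithelium, since these faint edges also get trimmed. Altogether, an unedited iris reads about 3-3.5 µL (7-10%) low, even after averaging clear scans.
3. Reset the angle recess to its apex and correct the front lens surface. Both bound the chamber, although it typically reads just 1% high.
4. Obtain a colleague's review, because root placement takes judgment.
5. Recompute V ≈ (π/N) Σ(A × r) over both halves of N evenly spaced slices, so the results reflect your edits. A is outlined area, and r is its centroid's distance from the axis.
6. Reinspect if the iris shrinks or the chamber changes beyond a few percent, since neither is expected.
7. Keep both sets of values. The typical errors are known only for limited software and patients, and these pairs establish ours.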